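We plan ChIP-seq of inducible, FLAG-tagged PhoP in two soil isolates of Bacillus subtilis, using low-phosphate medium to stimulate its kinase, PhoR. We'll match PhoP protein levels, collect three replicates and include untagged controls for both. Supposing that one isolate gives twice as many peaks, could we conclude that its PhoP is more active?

Your untagged controls take care of the usual objection, antibody cross-reaction. My hesitation is that you are equalising a protein that has two states. Its total says little about their proportions, and each state may favour different targets.

In streptococcal CovR, the phosphorylated fraction can differ about fivefold between strains, and less phosphorylation can give more peaks, though weaker ones at some promoters. Other regulators lose binding altogether when unphosphorylated. Either of your lists could therefore be missing shared sites, and your activity ranking could be backwards.

So no, peak counts won't establish activity, even at equal abundance. Findings vary between labs, and for PhoP this is a suspicion to test. Run both isolates at two inducer doses about fourfold apart, with Phos-tag gels of cold, unboiled extracts from all four conditions. Then compare enrichment at each site, treating promoter and non-promoter peaks separately. Weak peaks that strengthen widely with induction, or opposite shifts in the two classes, would suggest an activity difference, and the gels should show which isolate is more phosphorylated.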